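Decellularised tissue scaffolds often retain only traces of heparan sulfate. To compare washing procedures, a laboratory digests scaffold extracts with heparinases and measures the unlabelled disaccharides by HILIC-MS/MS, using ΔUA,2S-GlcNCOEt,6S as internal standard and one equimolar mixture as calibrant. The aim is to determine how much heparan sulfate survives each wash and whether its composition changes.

Measure the internal standard alone before interpreting any scaffold extract. Its background can set the detection floor for the closely related ΔUA,2S-GlcNAc,6S, even while the labile trisulfated disaccharide remains measurable. Simple proportional calibration counts that background as analyte, so thorough washing may appear to spare this disaccharide selectively.

Run solvent and replicate spiked blanks first, examining all analyte transitions. Vary the spike to establish whether background scales with it. Select the smallest concentration giving precise areas and use it throughout.

Define R as summed analyte fragment area divided by internal standard area, and calculate:

amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank).

Here R_blank is the mean for the spiked blanks. The calibrant must lie well above background, and the results are semi-quantitative. Subtraction does not remove the blank's variability, so signals indistinguishable from it are recorded as not detected.

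The effect is not well characterised across lots and instruments, and the blanks should be repeated whenever either changes. If they are clean, investigate weak signals for sulfate loss, adducts, adsorption or matrix suppression.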